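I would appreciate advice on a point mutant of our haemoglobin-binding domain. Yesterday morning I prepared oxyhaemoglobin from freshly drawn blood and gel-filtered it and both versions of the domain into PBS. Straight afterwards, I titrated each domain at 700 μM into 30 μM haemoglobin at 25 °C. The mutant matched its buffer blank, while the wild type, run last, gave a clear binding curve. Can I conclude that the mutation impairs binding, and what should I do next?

A flat calorimetric trace is informative only if the proteins were still able to bind when they were loaded. That becomes doubtful when millimolar oxyhaemoglobin stands overnight without reductant, which can abolish binding, probably by oxidation. Yours was freshly gel-filtered, dilute and used at once, and it still bound the wild type afterwards. You have no reason to repeat the preparation with reductant.

Go ahead with the usual analysis. Subtract each domain-into-buffer blank, fit the wild-type curve, and report that the mutant gave no detectable binding heat at 25 °C under these conditions. Impaired binding is the natural reading.

Next, run the mutant at another temperature, such as 15 °C, with equally fresh haemoglobin, in case its binding enthalpy is close to zero at 25 °C. Check that it is folded before attributing the effect to a particular contact. Finally, use a pull-down or NMR to distinguish weakened binding from its complete loss, because a variant can still associate while producing too little heat to measure.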